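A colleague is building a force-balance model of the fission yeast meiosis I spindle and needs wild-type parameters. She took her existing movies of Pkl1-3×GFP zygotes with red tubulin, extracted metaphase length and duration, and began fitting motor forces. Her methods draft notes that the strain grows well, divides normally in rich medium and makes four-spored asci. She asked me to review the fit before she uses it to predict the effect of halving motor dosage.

Most people would start by checking the residuals, but a good fit could describe a partly disabled motor. Despite passing those controls, Pkl1-3×GFP gives meiosis I a shorter metaphase spindle, a longer metaphase and anaphase protrusions in essentially every zygote. Abnormal spindles often still yield spores. Her dosage prediction would therefore start from an impaired baseline.

She should film tagged and untagged strains in rich-medium mitosis, mating-medium mitosis and meiosis I, comparing each phase and scoring protrusions. She should then refit using untagged metaphase values, taking GFP intensities only from phases that match.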